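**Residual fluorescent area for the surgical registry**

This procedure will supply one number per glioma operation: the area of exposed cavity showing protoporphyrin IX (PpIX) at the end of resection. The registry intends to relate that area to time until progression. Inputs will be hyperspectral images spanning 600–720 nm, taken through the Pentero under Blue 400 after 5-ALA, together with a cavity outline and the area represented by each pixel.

1. Model each spectrum as a·PpIX(λ) plus photoproduct spectra plus b₀ + b₁(λ − 660)/60. Spectral fitting suppresses reflections that could otherwise be counted as fluorescent area.

2. Remove any sign limit on b₁. The background on this system can slope upward even though autofluorescence slopes downward. Prohibiting that gives poor fits in those pixels and would probably trim weakly fluorescent tissue from the total.

3. Calculate s²(AᵀA)⁻¹ for each pixel, with s² the residual variance and A the design matrix, and derive h, the 99.99% confidence half-width of a. Detection limits vary greatly with blood, so a shared concentration cutoff cannot track them within or between patients.

4. Sum the areas of all outlined pixels in which a exceeds h. Call this "detected area," because roughly half the PpIX-containing pixels near the limit go uncounted.

5. Submit that area with the cavity's median h, so that the progression analysis can distinguish a small area in a well-measured field from a small area in a poorly measured one.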